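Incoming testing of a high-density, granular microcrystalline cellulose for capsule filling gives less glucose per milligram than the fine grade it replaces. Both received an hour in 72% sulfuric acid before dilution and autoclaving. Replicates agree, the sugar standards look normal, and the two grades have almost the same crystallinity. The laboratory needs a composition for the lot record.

Suspect undissolved cellulose, since coarse agglomerates can resist acid despite ordinary crystallinity. Centrifuge and look for residue. Repeat with ball-milled, dried powder, extending the swell to four hours at room temperature. Evidence for this timing is sparse, so include one-hour portions and the fine grade. Higher glucose with stable xylose and mannose confirms that the shorter swell failed, while reduced xylose indicates degradation. Judge completeness by recovery-corrected anhydro sugars relative to dry weight, because normalised percentages mask losses. Several percent may remain unexplained. Check lignin and extractives, and record that deficit.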